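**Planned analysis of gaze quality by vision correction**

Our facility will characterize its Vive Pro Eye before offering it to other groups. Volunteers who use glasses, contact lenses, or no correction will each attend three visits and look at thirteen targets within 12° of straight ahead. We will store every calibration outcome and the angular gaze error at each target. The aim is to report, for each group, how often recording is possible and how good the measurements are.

First-attempt failures will not define trackability, because glasses can pin the headset's rubber flaps over its infrared illuminators while leaving the display visible. At every visit, operators will warm the headset until all lenses stay unfogged, fold the flaps down, and confirm their position once the headset is on. Failure will be scored only after removal, inspection, refitting, and another attempt. Since these measures lack controlled testing, both initial and final outcomes will be reported. Accuracy and precision will be summarized by group, as we expect both to remain worse with glasses after successful calibration.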